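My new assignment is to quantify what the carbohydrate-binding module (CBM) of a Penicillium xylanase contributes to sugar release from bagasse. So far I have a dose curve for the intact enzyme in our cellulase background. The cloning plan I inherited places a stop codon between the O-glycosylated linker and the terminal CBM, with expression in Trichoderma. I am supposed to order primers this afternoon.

I should order primers for two truncations. The planned one keeps a glycosylated tail, which can itself impair biomass digestion and make the CBM look too valuable. The second will drop the linker too, ending a few residues beyond the final catalytic helix because a closer cut might destabilize it.

From molar doses giving equal glucose, I will calculate bare domain over intact enzyme for the net benefit of CBM plus linker, and tailed over bare for the tail's effect. Findings vary between laboratories, so that second ratio is my check on whether our tail matters.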